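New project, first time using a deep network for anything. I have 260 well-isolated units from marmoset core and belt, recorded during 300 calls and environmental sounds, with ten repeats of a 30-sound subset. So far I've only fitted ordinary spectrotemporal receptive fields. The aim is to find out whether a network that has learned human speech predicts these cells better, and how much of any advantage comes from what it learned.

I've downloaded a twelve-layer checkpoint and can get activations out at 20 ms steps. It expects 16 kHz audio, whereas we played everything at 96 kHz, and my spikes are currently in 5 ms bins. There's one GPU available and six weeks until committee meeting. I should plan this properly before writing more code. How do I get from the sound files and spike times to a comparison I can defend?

Compare the trained network, five randomly initialized copies and a log-mel spectrogram model through one pipeline.

- Settle bandwidth first. Resampling to 16 kHz removes everything above 8 kHz, including much marmoset call energy. Focus on units tuned below that, and fit both band-limited and full-band spectrograms. If few qualify, slow the audio two- to fourfold and rescale feature times.
- Rebin spikes to 20 ms and refit your receptive fields.
- Build the random copies with the architecture's default initialization. Shuffling trained weights can destroy stimulus information and inflate learning's contribution.
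- Fit ridge regression on standardized features with 0 to 200 ms lags, choosing layers and penalties by cross-validation across the 270 unrepeated sounds.
- Test on the 30 repeated sounds, reporting noise-corrected correlations and bootstrapping paired differences by session.

Trained minus random estimates learning's contribution, provided early random layers roughly match a regression on their own input. With waveform input, they can legitimately trail the spectrogram. Get one layer working in week one.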